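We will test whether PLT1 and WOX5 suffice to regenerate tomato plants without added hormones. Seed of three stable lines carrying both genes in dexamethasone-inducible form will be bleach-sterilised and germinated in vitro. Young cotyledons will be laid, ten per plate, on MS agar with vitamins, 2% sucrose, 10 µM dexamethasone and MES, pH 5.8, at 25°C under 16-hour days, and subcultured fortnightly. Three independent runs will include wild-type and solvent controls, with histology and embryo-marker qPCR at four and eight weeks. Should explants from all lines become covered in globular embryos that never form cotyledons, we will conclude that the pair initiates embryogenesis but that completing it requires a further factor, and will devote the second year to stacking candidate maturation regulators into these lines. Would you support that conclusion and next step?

Globular structures on tomato cotyledons can be callus nodules or root primordia, a real possibility with two root stem cell regulators. Your histology and embryo markers should distinguish these, so I would accept initiation if both agree. Wild-type and solvent controls cover toxicity from dexamethasone or its vehicle, three lines make an insertion effect unlikely, and fortnightly transfers argue against exhausted medium.

The harder question is why the embryos would stop. Constant induction suits a gene whose activity is wanted throughout the process being scored. PLT1 and WOX5, however, promote stem cell identity and restrain differentiation, and in a normal embryo their expression becomes confined to the root pole. Cotyledons require an apical region with a different identity, which PLT activity opposes. Your explants receive fresh 10 µM dexamethasone every two weeks, so both factors would probably remain active in the very cells that need to escape them. Conventional somatic embryos behave similarly, often staying globular until the inducing auxin is removed.

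Arrest in every line is therefore what you could see even if the pair were entirely sufficient as a temporary trigger. None of your controls separates that from a missing factor, because none experiences induction followed by release. Stacking maturation regulators could then spend a year fighting a block imposed by the culture schedule.

I would not yet support the conclusion or the stacking, as I think the risk that continued induction causes the arrest is high. Make one change by adding a withdrawal series to the existing runs. After roughly one, two and four weeks of induction, rinse some explants and move them to the same hormone-free medium without dexamethasone, following them to rooted plantlets alongside those kept induced. I cannot be sure they will convert, but if they do, the pair suffices. If they remain globular well after induction has subsided, searching for a further factor becomes reasonable.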